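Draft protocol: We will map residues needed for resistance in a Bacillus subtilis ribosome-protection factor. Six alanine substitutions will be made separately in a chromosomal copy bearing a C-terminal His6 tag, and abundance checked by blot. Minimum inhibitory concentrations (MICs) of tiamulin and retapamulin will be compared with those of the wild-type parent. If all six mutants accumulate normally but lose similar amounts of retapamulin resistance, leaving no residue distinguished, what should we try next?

Comments: Each mutant differs from its control in two ways, one of them a detection aid. Such additions can block a contact without reducing the amount of protein. In leaf imaging, rearranging fluorescent tag fragments can keep a protein pair visible yet remove its signal from one organelle, possibly by hiding a sorting signal.

Your normal bands, like that fluorescence, do not establish that the tag is harmless. The His6 tag alone can lower retapamulin resistance eightfold while leaving tiamulin resistance unchanged. Its position against the ribosome may matter, though why the drugs differ is unknown. You could therefore report six drug-specific residues when the defect belongs to their common background. Before making more mutants:

1. Run the parent, unmutated tagged strain and knockout side by side on both drugs, using twofold dilutions from the knockout's MIC to twice the parent's.
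2. Report the tag's cost separately for each drug.
3. Compare every mutant with the unmutated tagged strain, and repeat any twofold difference.
4. Retain this background for expression work if it stays well above the knockout, dosing by its own MICs. To measure the residues' contributions to native resistance, rebuild the substitutions without the tag.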